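An enzymologist would naturally assume that a precursor mutated to resist its activator stays inactive. Yet such a mutant of urokinase, an enzyme that helps dissolve clots, gains activity during refrigeration. Urokinase itself probably cuts the altered site, and the resulting activity is easily attributed to the intact precursor.

A physiologist may place similar trust in ice. Within a couple of hours, however, chilled mouse blood can lose most of its plasma arginine, probably because arginase turns it into ornithine. A normal animal then appears deficient.

In each case, a reaction in the tube is mistaken for a property of the original material.

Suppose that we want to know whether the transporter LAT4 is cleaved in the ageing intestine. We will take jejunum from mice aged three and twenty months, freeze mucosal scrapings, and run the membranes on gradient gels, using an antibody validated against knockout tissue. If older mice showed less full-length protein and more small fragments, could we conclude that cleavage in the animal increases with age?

The claim rests on a starting form and its products, measured in material that can still react after collection. Full-length LAT4 could fall as arginine does, while its fragments accumulate like cut urokinase. The probable agents are digestive proteases, mixed into ruptured cells by scraping. Cleavage would be overestimated, and an age difference might merely reflect different gut contents. Haste, which helps with blood, is insufficient here, since scraping is already fast.

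The conclusion would therefore be unsafe. LAT4 from scrapings can be too broken down for a meaningful blot, while slower isolation of washed villi gives usable protein with phosphorylation changes still visible. Wipe the opened intestine gently, wash pieces three times in calcium- and magnesium-free PBS, and rotate them for 30 minutes in 2 mM EDTA. Release the villi into fresh PBS and pellet them before lysis. Use protease inhibitors, handle both ages identically, and stay at 0–4°C, because LAT4 also degrades in isolated villi when they are warmed.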